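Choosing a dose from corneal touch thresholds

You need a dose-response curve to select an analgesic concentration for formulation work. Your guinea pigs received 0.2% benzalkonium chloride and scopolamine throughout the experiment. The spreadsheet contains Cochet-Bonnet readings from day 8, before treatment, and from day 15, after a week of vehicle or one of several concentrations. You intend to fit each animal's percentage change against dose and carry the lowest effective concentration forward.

Each reading reflects both the drug and the stage of corneal disease. This regimen produces edema, sometimes ulcers, and near-anesthesia around day 10. By day 21 the surface has partly recovered and is hypersensitive, although exposure never stopped. Readings from days 8 and 15 may therefore straddle a reversal, and a short filament length could mean either injury or relief. Subtracting the vehicle response cannot demonstrate relief of hypersensitivity that was never established.

Do not select a dose from this curve. Repeat with saline controls, veterinary supervision and predefined humane endpoints. Obtain baselines on day 21, enrolling animals with persistent dry eye, largely resolved edema and ulcers, and sensitivity above controls. Reassess the others and retest later. Give the test concentrations on days 22 through 35 while maintaining both inducers.

Fit responses against concurrent vehicle animals, whose readings tend to drift toward the 60 mm ceiling. Accept a concentration only if it shifts thresholds toward normal without worsening the cornea. The crossover day has not been mapped and the supporting evidence is small, so confirm the course with serial examinations.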